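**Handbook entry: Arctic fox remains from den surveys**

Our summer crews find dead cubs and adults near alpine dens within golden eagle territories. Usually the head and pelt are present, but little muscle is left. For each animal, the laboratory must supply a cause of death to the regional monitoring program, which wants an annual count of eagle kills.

1. Inspect the mouth before moving the head, noting whether it was shut. Check the teeth, cheeks, tongue and throat. Foxes may bite an attacking eagle, and the feathers can survive when the wounds have been consumed.
2. Photograph feathers in position, collect them with clean forceps and store them dry, away from other feathers. Request specialist or DNA identification, because prey and corvids also leave plumage.
3. Swab wound edges before cutting, to limit DNA contamination.
4. Skin the head, neck and forequarters, even when the skull is unmarked. Talon injuries may show only beneath the nape and shoulder skin.
5. Check cut ribs for tooth marks, since eagles sever ribs too. Such damage reveals only who fed.
6. Log talon wounds with bleeding as "eagle", eagle feathers in the mouth with no competing evidence as "probable eagle", and feeding traces alone as "undetermined". A featherless mouth does not clear eagles.
7. Compare each verdict with tracks, struggle marks and den cameras, and submit counts with and without probable cases, because the evidence behind these rules is thin.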